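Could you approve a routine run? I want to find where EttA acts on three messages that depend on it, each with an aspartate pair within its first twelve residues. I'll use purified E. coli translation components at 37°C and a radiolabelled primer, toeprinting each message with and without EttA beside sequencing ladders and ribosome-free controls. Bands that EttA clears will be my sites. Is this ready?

Your scoring relies on trouble leaving one specific kind of trace. Any assay built that way gives a clean result when the trouble takes another form. People comparing RNA-cutting Cas13d enzymes meet this when they judge bystander damage by ribosomal RNA fragments: one enzyme spares that RNA yet disturbs many genes, possibly because it prefers other substrates.

Your trace is a ribosome still sitting on the message when reverse transcriptase arrives. Acidic nascent peptides can destabilise ribosomes, probably releasing them, so a real EttA site may offer no band to clear. You could wrongly report no site on any of the three.

Before running, add EttA-EQ2. This mutant binds ribosomes with an empty E site but cannot hydrolyse ATP to leave, and it can capture them at otherwise invisible sites. Make an asparagine version of each aspartate pair, then give both versions buffer, active EttA or EttA-EQ2, making six core reactions per message. Start at 5 µM protein and mark initiation with retapamulin. The mutant also traps some ribosomes at the start codon, so try less if that is its only band. Count internal bands that disappear on the identically treated asparagine template.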